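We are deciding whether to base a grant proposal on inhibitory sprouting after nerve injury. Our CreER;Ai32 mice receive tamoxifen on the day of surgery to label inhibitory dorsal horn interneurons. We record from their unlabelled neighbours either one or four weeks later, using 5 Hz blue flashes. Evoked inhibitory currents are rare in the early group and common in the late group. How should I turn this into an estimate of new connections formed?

Subtracting early from late connection rates is the natural calculation, but it confounds sprouting with opsin buildup. One week after tamoxifen, your interneurons may never have fired.

Repeat with tamoxifen timed so that every group, including shams, has the same induction-to-recording interval of at least three weeks. That minimum derives from one line, so verify light-evoked spiking in each group. Map at 0.1 Hz unless you confirm faster following, since even constitutively expressing cells can fail at 2 Hz. Only a difference that survives these controls belongs in your proposal.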